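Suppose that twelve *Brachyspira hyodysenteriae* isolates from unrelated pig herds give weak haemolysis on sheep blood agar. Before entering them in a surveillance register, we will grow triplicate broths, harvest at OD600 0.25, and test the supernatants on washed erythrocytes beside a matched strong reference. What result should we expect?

Different strains are being judged at a single point in growth. Any uniform condition favours the candidates it happens to suit. In structural biology, a detergent recipe suited to rodent P2X7 receptors can leave parts of the human receptor invisible, although they appear when more sterol is supplied.

Here the uniform condition is harvest density. Expect low lysis, but an isolate that becomes active later would give that result too, and would enter the register wrongly.

Such isolates exist in this species, for unknown reasons and at an unknown frequency. One can be weak on agar and at OD600 0.25, yet equal the reference at 0.55. Harvest at both densities, with matched strong and weak controls, giving priority to isolates outside the known weak lineage. Register as weak only those that stay clearly below the reference at both.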